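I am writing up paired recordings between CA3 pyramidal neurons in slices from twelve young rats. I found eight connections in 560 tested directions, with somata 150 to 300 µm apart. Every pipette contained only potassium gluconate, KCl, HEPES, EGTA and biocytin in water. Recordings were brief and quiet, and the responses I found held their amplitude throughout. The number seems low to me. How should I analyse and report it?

A low CA3 rate calls for a solution comparison when pipettes carry ATP and GTP, since spilling them on approach may suppress transmission. Your pipettes contained neither, so that concern does not apply and you need no extra arm.

Go ahead with the ordinary calculation: 8/560 gives about 1.4% per tested direction. Attach a confidence interval that allows for clustering among your twelve rats. Report it as the connectivity detected in slices at that spacing, giving age, temperature and solution. Add the customary caveat that cut axons and very weak synapses can lower slice estimates.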